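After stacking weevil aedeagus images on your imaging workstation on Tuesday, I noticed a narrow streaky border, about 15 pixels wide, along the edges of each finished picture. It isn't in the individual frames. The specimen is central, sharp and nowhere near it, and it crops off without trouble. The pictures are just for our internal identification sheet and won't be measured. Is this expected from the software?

Yes, that's a normal result of focus stacking, and cropping it off is the right thing to do.

As focus changes, the image shifts and changes size very slightly, so the software moves and rescales each frame to line the specimen up. The frame edges then no longer coincide, and the program fills the missing strip by repeating the outermost pixels, which makes the streaks. That is why they appear only in the finished picture. A border of 15 pixels is unremarkable, and it has no effect on a sharp, central aedeagus.

Tuesday's pictures are fine for the identification sheet and don't need restacking. To save time, batch crop about 25 pixels from every side before adding labels, and keep leaving a little space around the specimen when you shoot.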